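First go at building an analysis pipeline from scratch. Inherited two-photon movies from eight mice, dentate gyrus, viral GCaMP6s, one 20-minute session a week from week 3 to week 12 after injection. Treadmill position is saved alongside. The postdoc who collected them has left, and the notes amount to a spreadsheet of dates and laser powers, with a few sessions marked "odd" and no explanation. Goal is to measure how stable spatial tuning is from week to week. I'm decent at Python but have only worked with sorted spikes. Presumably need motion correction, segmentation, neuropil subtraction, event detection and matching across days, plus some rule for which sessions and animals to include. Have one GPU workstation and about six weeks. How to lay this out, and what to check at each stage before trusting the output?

I'd use Suite2p, match cells with ROICaT or CellReg, and write only the quality control and tuning analysis yourself. Screen the raw movies first, because strong viral GCaMP6s expression in the dentate can cause unhealthy cells and seizures, both of which can masquerade as drift. Seizures tend to peak six to eight weeks after injection, possibly earlier with an implant, so see where the "odd" sessions fall.

- In week 1, plot whole-field fluorescence, brightness and laser power across sessions, and watch the "odd" ones. Look for filled nuclei, traveling waves, synchronous flashes followed by silence, or huge events that build slowly, rise sharply and plateau. Granule cells should be sparsely active. Verify treadmill synchronization, and find the virus titer and health records.
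- In week 2, run nonrigid registration and segmentation on one mouse, with tau around 1.25 to 1.5 seconds. Check for axial drift and inspect the masks. Add Cellpose anatomical detection, since activity-based detection misses silent cells.
- In week 3, process everything, subtract 0.7 times the neuropil, and calculate dF/F against a rolling baseline. Choose event thresholds where negative events number under 5% of positive ones. Events are not single spikes, and slow decays smear fields, so compare with deconvolved traces.
- In week 4, match cells and inspect about 50 pairs per mouse. Packed granule cells are easily confused, and an undetected cell isn't necessarily silent.
- In week 5, build occupancy-normalized maps using 5 cm bins and running above 2 cm/s. Test spatial information against 1,000 circular shifts. Compare across-week correlations with odd/even lap reliability and shuffled cell identities.
- Keep week 6 for reruns and statistics, treating the mouse as the replicate.

Fix inclusion rules before looking at stability. I'd require about 20 laps, a matching focal plane and no epileptiform events. If a mouse shows those events, report it, analyze all its sessions separately and repeat the analysis without it. Twenty minutes a week will miss most seizures, so state that clean movies cannot exclude them without EEG.

Finally, plot one-week stability and event rates across the whole series, since seizures can subside and leave both ends looking normal. If stability dips midway or worsens late, suspect expression effects and fall back cautiously on the earlier sessions.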